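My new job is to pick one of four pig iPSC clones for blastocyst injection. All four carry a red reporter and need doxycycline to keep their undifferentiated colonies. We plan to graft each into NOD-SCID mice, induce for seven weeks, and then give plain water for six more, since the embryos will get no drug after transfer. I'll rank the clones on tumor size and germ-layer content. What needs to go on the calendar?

Daily caliper readings, starting the day the water changes, go on first. Tumors from doxycycline-dependent pig cells can begin receding about three days after withdrawal and lose half their width in a week, despite seven weeks of induction. That's only anecdotal, and from one line, so my clones may differ. Still, after six weeks I could be ranking remnants and rejecting a clone that had made all three lineages.

I'll inject 1.5 million cells per mouse and induce with 2 mg/mL doxycycline in the water, allowing for only about half the mice to form tumors. Within each clone, some tumor-bearing mice will stay on the drug while the rest come off.

Both sets need SOX17, smooth muscle actin and βIII-tubulin scored in red tissue, with histology to support the ectoderm call. I'll record lineage content separately from the response to withdrawal, because final size alone would blur them.

Grafts that hold or grow can have the longer wait. Any that shrink get harvested within a week, and I'll compare clones with that difference in timing noted.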